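Adjusting a peptide sample's pH for mass spectrometry is often a job for a trialkylamine. Even fresh bottles can carry aldehydes, which attach to the peptide's amino terminus. The resulting heavier peaks may be assigned to something originally in the sample.

Removing a protecting group with hydrochloric acid can be similarly deceptive. A very electron-rich brominated ring may gain chlorine in place of bromine, probably through acid-driven halogen exchange, with little change in its proton NMR pattern. Both preparations create unplanned forms that are easy to misidentify.

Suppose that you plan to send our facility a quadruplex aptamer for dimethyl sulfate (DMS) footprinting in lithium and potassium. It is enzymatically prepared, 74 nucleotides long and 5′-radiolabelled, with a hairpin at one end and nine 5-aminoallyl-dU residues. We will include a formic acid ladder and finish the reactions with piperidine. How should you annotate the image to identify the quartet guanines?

Start by asking whether anything beyond the intended targets will meet reactive conditions. An additional sensitive group can add to the products without announcing itself. Our cleavage reactions take the place of the base or acid above, and your modified residue takes that of the amino terminus or brominated ring. If its bands were labelled as ordinary purines, your assignments would slip toward the 3′ end and you could select the wrong quartet guanines.

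The particular fact you need is that aminoallyl-dU is cleaved in both the formic acid and DMS reactions. It rests on limited evidence, and the cause is unknown, so we cannot offer a scavenger or substitute reagent as those chemists can. Annotate the ladder as A+G+aminoallyl-dU and the DMS lanes as G+aminoallyl-dU. Starting from an unmistakable cluster, call bands strong only in the ladder A. Use your sequence to divide those shared with the lithium DMS lane into guanines and modified residues, and assess potassium protection at the guanines only.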